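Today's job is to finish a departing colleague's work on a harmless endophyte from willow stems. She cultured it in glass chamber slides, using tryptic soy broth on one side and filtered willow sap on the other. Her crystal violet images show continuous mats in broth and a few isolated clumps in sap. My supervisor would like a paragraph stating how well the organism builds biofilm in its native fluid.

What remains on a washed slide depends on the surface as well as the food supply. These cells had their native fluid but nothing resembling a cellulose-rich vessel wall. I cannot call them poor biofilm formers until I have offered them one, and success in broth does not show that glass suits them in sap.

My stand-in will be carboxymethyl cellulose, with dopamine attached to make it stick.

First, I need about a week for synthesis. I mix the sodium salt at 10 mg/mL in 0.1 M MES (pH 5.5), add a third of a volume of ethanol, and activate for 15 minutes using one molar equivalent of DMTMM. I add 0.7 equivalents of dopamine hydrochloride and stir for a day at room temperature, protected from light. Dialysis takes two days in 1% NaCl and three in water. The freeze-dried product stays at −20°C, and standards at 280 nm should put it near 2.5 dopamine groups per 100 glucose units.

Second, I treat chambers overnight at 37°C with aqueous solutions of 0, 5, 10 and 20 mg/mL, each given 20 µL of 1 M NaOH per mL. Following three rinses, a good coating should lower the water contact angle from around 46° to 15°.

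Third, I seed both liquids at OD600 0.1 on all four surfaces and allow 24 hours at 28°C, measuring growth in case the sap simply starves the cells. Each pairing needs an uninoculated partner, as the polymer itself may stain.

Finally, I drain, stain with 1% crystal violet for 25 minutes, and wash three times. I score the stained share of ten or more fields, repeat from independent cultures, and use the coating with the clearest margin over its partner.

A severalfold increase is plausible and would reverse my paragraph. Little evidence shows how widely this holds, so I will report bare and coated values together.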